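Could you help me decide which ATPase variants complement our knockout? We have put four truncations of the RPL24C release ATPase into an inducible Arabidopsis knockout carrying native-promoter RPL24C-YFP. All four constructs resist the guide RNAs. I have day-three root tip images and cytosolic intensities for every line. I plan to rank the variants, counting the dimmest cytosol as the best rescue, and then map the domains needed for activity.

Cytosolic RPL24C-YFP is already bright in healthy Arabidopsis meristems and gets dimmer when release fails. Your ranking could therefore put inactive variants first. The images combine free and bound protein and cannot reveal how much remains on particles.

Build the domain map on YFP-NOG1-1, a normally nucleolar factor whose release should require prior RPL24C removal.

1. Introduce it in place of RPL24C-YFP in each truncation line, a full-length rescue and the unrescued knockout.
2. Verify that uninduced cytosol is nearly dark, and check shuttling by nuclear retention with 10 µg/mL leptomycin B.
3. Image all lines about three days after induction, alongside uninduced siblings, without changing settings.
4. Subtract background from mean cytosolic intensity. Complementing variants should stay near the full-length rescue, while defective ones should gain signal.
5. Before calling a domain essential, compare cytosolic 60S fractions from day-six callus by mass spectrometry, normalized to total signal. Look for enrichment of RPL24C, NOG1-1 and BUD20.

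The release order is borrowed from yeast, and no numerical threshold is established. Avoid ranking variants whose differences fall within the scatter of your control roots.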